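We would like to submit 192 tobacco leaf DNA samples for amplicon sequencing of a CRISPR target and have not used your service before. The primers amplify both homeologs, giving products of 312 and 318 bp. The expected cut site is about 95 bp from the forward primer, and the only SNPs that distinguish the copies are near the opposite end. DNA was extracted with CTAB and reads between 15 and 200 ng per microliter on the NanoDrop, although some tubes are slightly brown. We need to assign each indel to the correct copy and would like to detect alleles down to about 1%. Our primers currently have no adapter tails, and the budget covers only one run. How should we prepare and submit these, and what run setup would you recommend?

Use paired 300 bp MiSeq reads, merged so each indel stays linked to its homeolog SNPs.

1. Reorder primers with Illumina adapter tails, confirming tail choice, indexing and submission amounts with us first.
2. Clean up brown extracts, which can inhibit PCR, and quantify by fluorescence because NanoDrop overestimates CTAB preparations.
3. Amplify about 50 to 100 ng with a proofreading polymerase for roughly 25 cycles, limiting chimeras that swap SNPs. Test a few samples first.
4. Include wild-type, no-template and known edited controls, allowing extra indexes.
5. Submit gel-checked, bead-cleaned, normalized products in sealed plates with a sample sheet.
6. Request unique dual indexes, about 20% PhiX and at least 20,000 read pairs per sample, giving roughly 100 reads for a 1% allele in each homeolog.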